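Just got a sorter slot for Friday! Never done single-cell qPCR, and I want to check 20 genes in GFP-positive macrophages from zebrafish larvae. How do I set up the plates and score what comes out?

Sort single live GFP-positive cells straight into one-step RT-preamplification mix, and check your reagents and primers before Friday.

- Fill chilled 96-well plates with 5 µl of CellsDirect mix containing all primers at 50 nM. Include mpeg1.1, mfap4, GFP and eef1a1l1, plus mpx to flag neutrophils.
- Reserve four no-cell and two ten-cell wells per plate.
- Bring GFP-negative siblings for gating. Use DAPI, a 100 µm nozzle and single-cell mode, testing the aim on a sealed plate.
- Spin and freeze immediately. Later, reverse transcribe, preamplify for 20 cycles, treat with exonuclease I and dilute fivefold for qPCR.

Keep cells expressing eef1a1l1 and a macrophage marker. Report each gene's percentage of positive cells and their expression (detection-limit Ct minus Ct), without housekeeping normalisation, which adds noise in single cells.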